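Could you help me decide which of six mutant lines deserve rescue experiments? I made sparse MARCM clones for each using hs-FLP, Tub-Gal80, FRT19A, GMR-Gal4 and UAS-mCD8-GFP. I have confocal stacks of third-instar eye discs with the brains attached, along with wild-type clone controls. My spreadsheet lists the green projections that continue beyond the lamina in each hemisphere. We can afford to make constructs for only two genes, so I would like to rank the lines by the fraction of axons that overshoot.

In these larvae, Bolwig's nerve, the larval optic nerve, is expected to be GFP-positive despite Tub-Gal80. It runs beyond the lamina, so your spreadsheet probably includes one false projection per hemisphere. That inflates the fraction most in lines with the fewest labeled axons and could reorder your candidates. Rescore before ranking.

1. Image unshocked larvae of the full genotype, expecting one green bundle. The evidence for this labeling is limited and qualitative, so confirm it in your stocks.
2. Find and exclude the nerve in every stack. It comes from near the mouth hooks, crosses the disc without cell bodies there, follows the stalk and ends in the larval optic neuropil.
3. Keep only axons traceable to green disc cells. Clone-free samples should now score zero.
4. Establish cell identity with Senseless for R8, which normally passes the lamina, and Ro-tau-lacZ for R2-R5. The latter also labels the nerve.
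5. Divide overshooting clonal R2-R5 axons by all clonal R2-R5 axons.

Rank the lines by their excess over identically scored controls, since a few R2-R5 axons overshoot even in wild type.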